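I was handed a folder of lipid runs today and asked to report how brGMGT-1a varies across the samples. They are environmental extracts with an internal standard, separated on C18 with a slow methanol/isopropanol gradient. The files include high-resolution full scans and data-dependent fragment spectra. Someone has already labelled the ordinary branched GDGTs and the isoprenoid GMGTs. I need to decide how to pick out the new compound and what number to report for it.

A bridge does not shift all tetraethers in the same direction on C18. Isoprenoid GMGTs come out early, yet brGMGT-1a tends to trail brGDGT-1a by less than a minute. I therefore cannot borrow an offset from the GMGTs already labelled.

I will overlay 1022.010 and 1019.994 at 3 ppm and start on the falling edge of brGDGT-1a, watching for two humps roughly 0.4 and 0.7 minutes past its top. Then I will scroll through everything else.

Could a hit be brGDGT-1b? Its formula is identical, so I need fragments for each peak, with reinjection if they are missing. Ready loss of one complete alkyl chain would argue against a bridge.

The timing has thin support, from only one method, so I should also request a known brGMGT extract in both separation modes, compare distributions and establish our own spacing.

My reported number will be both confirmed peaks, summed over proton, ammonium and sodium adducts, divided by the internal standard. Without response factors, I will compare only between samples.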